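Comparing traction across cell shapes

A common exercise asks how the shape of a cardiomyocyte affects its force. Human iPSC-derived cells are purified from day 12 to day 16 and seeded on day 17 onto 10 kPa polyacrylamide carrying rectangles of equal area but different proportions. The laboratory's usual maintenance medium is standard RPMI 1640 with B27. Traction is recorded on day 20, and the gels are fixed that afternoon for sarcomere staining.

Use the usual glucose medium after purification, and keep it identical for every shape. The choice needs more thought when single cells are followed for weeks, because those returned to glucose tend to weaken and die sooner between days 20 and 40, particularly on stiff gels. Continued lactate feeding is the default for such work. Here the cells are fixed on day 20, before that decline would matter, so glucose is adequate.

1. Carry out the four-day purification in glucose-free RPMI 1640 containing glutamine, B27 with insulin, and 4 mM sodium DL-lactate.
2. On day 16, return the cultures to standard RPMI 1640 with B27.
3. On day 17, dissociate the cells and seed them sparsely with 5 µM Y-27632 and 5% KnockOut Serum Replacement. Represent every shape in every differentiation batch.
4. After 24 hours, replace the medium to remove both additives.
5. On day 20, choose islands occupied by one cell. Stimulate at 1 Hz, confirm that each cell keeps time, and film bead movement over several beats.
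6. Save the positions and fix the gels so that staining can be matched to force.
7. Calculate traction from the displacements and the gel's mechanical properties. Compare shapes by geometric mean, as forces are approximately lognormal.

Seed enough to allow for empty islands, doublets and cells that fail to follow pacing. The threefold excess used to cover weeks of attrition is unnecessary.

Name the medium in the report, since glucose-fed cells tend to be somewhat larger and stronger at this age than lactate-fed cells. Evidence on these medium effects is limited and varies among laboratories, so confirm in the first batch that your own cells are well attached and beating regularly on the recording day.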